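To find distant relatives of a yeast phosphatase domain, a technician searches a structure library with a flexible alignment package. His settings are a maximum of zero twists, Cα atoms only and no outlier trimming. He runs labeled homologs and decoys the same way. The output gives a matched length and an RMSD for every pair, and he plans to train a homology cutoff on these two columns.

Question 1. When can a flexible aligner's RMSD disguise a decoy?

Answer. This happens when fragments are moved separately, letting unrelated domains fit closely despite different overall arrangements.

Question 2. Could that have happened here?

Answer. No. With zero twists allowed, each reported RMSD already comes from one rigid superposition. Refitting the same matches would return the same value.

Question 3. How should he proceed?

Answer. He should use both columns as planned, tuning m and a cutoff for RMSD − m × length on labeled pairs, then testing on held-out superfamilies.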